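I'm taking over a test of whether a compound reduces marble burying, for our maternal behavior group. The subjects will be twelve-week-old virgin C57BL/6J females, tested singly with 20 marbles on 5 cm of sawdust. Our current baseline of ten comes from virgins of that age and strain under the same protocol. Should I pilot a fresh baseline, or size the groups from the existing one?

I'd be reusing a number, which misleads when the new subjects differ in something it depends on. A bead-clumping dose scaled from long polymers, for instance, is far too low for short ones. In our group the obvious danger is motherhood. Dams with pups bury about one marble in either home or novel cages, so a decrease only shows once the litter is removed. Separated dams can also respond to repeated low-dose citalopram that leaves virgins unmoved.

But these mice have never bred, and the baseline describes exactly their kind. There is no change of class to bias it. I'll use the existing data, take about 16 × (SD / expected difference)² mice per group, and run the usual vehicle comparison.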